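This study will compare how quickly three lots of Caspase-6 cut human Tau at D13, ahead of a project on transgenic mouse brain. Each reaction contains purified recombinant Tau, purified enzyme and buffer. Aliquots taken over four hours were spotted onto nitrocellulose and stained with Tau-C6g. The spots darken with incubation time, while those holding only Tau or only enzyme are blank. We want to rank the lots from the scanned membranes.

We will read spot intensity directly as a measure of cleavage. Tau-C6g staining misleads in paraffin brain sections, where an unidentified target produces signal even without the epitope, and a denaturing blot is then the better readout. These reactions contain no tissue, and neither purified protein stains alone, so that concern does not apply. We will subtract the Tau-only background, plot intensity against time, and fit the early, linear portion of each curve using unsaturated spots. Lots will be ranked by slope per microgram of enzyme.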